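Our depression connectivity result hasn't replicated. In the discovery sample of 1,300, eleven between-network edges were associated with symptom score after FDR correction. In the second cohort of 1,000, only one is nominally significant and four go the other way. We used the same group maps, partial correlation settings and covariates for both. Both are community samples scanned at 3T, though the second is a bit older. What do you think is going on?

Most likely the discovery effects were inflated by selection, and some were false positives. Seven of eleven agreeing in sign is about chance, and true depression correlations are often below 0.05. Detecting even 0.05 with 80% power takes roughly 3,100 people.

Next I'd suspect confounding or cohort differences. Refit both with stricter motion exclusion, site and antidepressant adjustment, and permutation inference, since skewed scores can mislead. Compare questionnaires, symptom spread and overlapping age ranges too. If mean connectivity and sex effects disagree between cohorts, check preprocessing and node ordering.

The quickest useful test is to combine the eleven edges into one score using discovery weights and test it once in cohort two. An association supports a weak, distributed effect. Otherwise, report the non-replication with confidence intervals.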